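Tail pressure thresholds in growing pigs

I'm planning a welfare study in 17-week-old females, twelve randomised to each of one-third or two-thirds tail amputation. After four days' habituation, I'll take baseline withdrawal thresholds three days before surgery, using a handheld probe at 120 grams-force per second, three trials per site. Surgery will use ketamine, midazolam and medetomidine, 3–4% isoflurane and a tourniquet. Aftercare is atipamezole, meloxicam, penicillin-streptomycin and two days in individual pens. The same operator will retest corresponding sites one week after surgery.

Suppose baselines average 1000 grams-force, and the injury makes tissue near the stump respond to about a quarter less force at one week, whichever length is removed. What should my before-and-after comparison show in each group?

Pressure threshold testing was developed largely on adult humans and laboratory rodents. It relies on an innervated site that can be found again, a clear response, and tissue that stays mechanically similar between sessions. A pig's tail provides the first two, as long as baseline sites lie on the portion retained. The third is less certain because these animals are growing.

Over ten days, body weight might rise by roughly 15%, implying only about 5% in tail diameter. That could raise thresholds slightly, but erasing a fall from 1000 to 750 grams-force would require a rise of a third.

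Without a sham group, any lasting effect of the procedure or retesting is also counted as an effect of amputation. However, the anaesthetics and meloxicam should have cleared well before day seven, a brief tourniquet application is unlikely to leave substantial nerve dysfunction, and individual housing ends five days before retesting. Habituation and a consistent operator limit handling drift, while two short sessions ten days apart offer little opportunity for learned withdrawal. None is likely to approach 250 grams-force, although sham animals would be needed to measure their contribution.

Both groups should therefore fall from about 1000 to about 750 grams-force near the stump, a decrease of roughly 250 grams-force or 25%. At the stated loading rate, withdrawal will occur after about 6.3 seconds instead of 8.3, with no systematic difference between amputation lengths.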